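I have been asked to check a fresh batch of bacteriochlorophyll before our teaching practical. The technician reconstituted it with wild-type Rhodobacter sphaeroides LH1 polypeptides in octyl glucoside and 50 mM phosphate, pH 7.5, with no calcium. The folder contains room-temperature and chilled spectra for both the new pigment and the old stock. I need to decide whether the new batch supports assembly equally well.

Salt can hide LH1 assembly when the polypeptides are only marginally stable together. This phosphate has an ionic strength near 0.12 M, which would worry me if I were judging a fragile chimera's need for calcium. These are wild-type polypeptides, though, and they assemble well in phosphate, so I can use the spectra as they stand. I will subtract baselines, compare B820 and LH1 relative to free pigment between batches, and check peak positions separately. If they agree within our normal scatter, I will release the pigment for class.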